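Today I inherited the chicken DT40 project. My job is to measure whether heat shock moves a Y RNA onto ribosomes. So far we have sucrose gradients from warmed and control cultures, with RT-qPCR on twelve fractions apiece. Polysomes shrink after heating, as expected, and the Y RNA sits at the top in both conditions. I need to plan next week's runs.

A gradient shows only the complexes that outlast lysis and spinning, so these profiles could hide real recruitment. Holding the RNA in place might take 2% formaldehyde, well beyond usual polysome recipes. That number is borrowed from another system, so I'll step through 0, 0.5, 1, 2 and 3% in both conditions, allowing 10 minutes at room temperature before quenching. Then I'll sonicate, since fixed polysomes can take it. My guide is the percentage of Y RNA at 40S or heavier. I'll settle where it plateaus, or at the last dose giving good lysis, and live with blunter peaks.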